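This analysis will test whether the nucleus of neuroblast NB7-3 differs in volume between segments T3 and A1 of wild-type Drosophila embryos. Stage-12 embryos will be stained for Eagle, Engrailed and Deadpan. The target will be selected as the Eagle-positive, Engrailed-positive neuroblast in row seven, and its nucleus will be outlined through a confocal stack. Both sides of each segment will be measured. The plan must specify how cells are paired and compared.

Cells will be paired by the stated markers and row. Matching across the T3 to A1 boundary does go wrong when NB3-3 is chosen by grid position. The stage-12 thorax has five Eagle-positive neuroblasts per hemisegment rather than four, and the additional one takes the row-three position that NB3-3 holds in the abdomen. An Msh stain is then used to tell those neighbours apart.

The target here lies in row seven. An additional cell in row three does not change which posterior cell is selected, and no step relies on the total number of Eagle-positive cells. Msh staining is therefore unnecessary.

Engrailed will locate the rear of each hemisegment, and Deadpan will distinguish the neuroblast from its progeny. NB7-3 will be separated from the other posterior Eagle-positive cell, NB6-4, by its usual position. Left and right volumes will be averaged within each segment, giving one T3 minus A1 difference per embryo. We will report the mean of these paired differences with its confidence interval, using the staining panel as proposed.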